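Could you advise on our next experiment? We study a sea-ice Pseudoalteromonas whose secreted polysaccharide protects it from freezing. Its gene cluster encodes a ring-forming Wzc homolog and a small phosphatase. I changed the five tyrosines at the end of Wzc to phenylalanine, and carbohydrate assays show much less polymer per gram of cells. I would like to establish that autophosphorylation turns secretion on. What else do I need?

A drop in polymer after phenylalanine substitution can reflect the loss of either phosphate or the tyrosine hydroxyl itself. That hydroxyl can hold neighboring Wzc subunits together. Phosphorylation also breaks this contact, so your mutant may be acting phosphorylated.

Return to the native tail and make three strains. In one, change the catalytic Walker A lysine, found by alignment, to alanine, keeping the protein because export may need it. In another, delete the phosphatase. In the third, do both.

Assay all three beside the parent. If inactivation raises polymer and phosphatase loss lowers it, phosphorylation inhibits secretion. The opposite supports your proposal. If both lower it, consider cycling, protein loss or impaired nucleotide binding. The double mutant should resemble the inactive kinase if the phosphatase works by opposing it.

Blot for Wzc and phosphotyrosine, confirming inactivation between the two strains lacking phosphatase, since the parent's signal may be undetectable. Trust your tail mutant only if it matches the inactive kinase. Evidence for reversal comes from one organism, so yours could go either way.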